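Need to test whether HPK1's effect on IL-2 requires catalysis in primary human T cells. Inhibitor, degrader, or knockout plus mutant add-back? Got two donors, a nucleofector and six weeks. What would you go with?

I'd use a selective inhibitor in control and HPK1 knockout cells, which fits six weeks and builds in a specificity test. A degrader alone can't separate catalysis from scaffolding.

Activate the T cells for 48 to 72 hours, then nucleofect Cas9 RNPs, using about 40 pmol Cas9 and 100 pmol guide per million cells. Test two MAP4K1 guides against a safe-harbor control. Expand for a week, confirm loss by western, and rest overnight without beads or IL-2.

Pretreat for an hour with inhibitor, starting with roughly 10 nM to 3 µM, ideally using two unrelated compounds. Restimulate with titrated anti-CD3 plus 1 µg/mL anti-CD28, since maximal stimulation can hide the effect. Measure SLP-76 phospho-Ser376 at 15 minutes, and IL-2 and viability at 24 hours.

If inhibition raises IL-2 to knockout levels and does nothing further in the knockout, catalysis is required. If knockout does more despite complete loss of phospho-Ser376, suspect scaffolding. That's when add-back earns its time: electroporate wild-type or K46M mRNA into knockout cells, match expression, and stimulate within a day. If K46M rescues, confirm that phospho-Ser376 stays at knockout levels on a sensitive blot, since even a little residual activity could pass for scaffolding. A degrader is the fallback if editing is poor.

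Freeze spare cells now, analyze each donor separately, and add a third before publishing.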